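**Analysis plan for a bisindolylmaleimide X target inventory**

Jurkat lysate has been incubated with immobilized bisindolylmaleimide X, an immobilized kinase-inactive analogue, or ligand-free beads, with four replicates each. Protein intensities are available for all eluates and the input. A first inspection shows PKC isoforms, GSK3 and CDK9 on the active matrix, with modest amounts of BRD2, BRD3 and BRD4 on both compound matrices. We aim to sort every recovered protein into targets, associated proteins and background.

Enrichment will be calculated against ligand-free beads. We will not subtract the analogue's binders, because losing kinase activity need not abolish bromodomain binding.

If enriched, BRD2, BRD3 and BRD4 will be entered as "putative direct binder, probably through its bromodomains; indirect capture not excluded." Neither CDK9 recovery nor the absence of a familiar acetyl-lysine mimic will override this label. Unrelated kinase ligands, including VI16743 and, more weakly, bisindolylmaleimide X, enrich the three together. Sorting by known interactions would also fail to explain BRD2 and BRD3, which lack BRD4's CDK9-recruiting motif.

Since the evidence for our ligand is enrichment only, final calls will require separate titrations of free ligand, JQ1 and a selective CDK9 inhibitor. Free ligand tests specificity. Displacement by JQ1 with retention during CDK9 loss will support direct binding, whereas tracking CDK9 under selective competition will support indirect capture.

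We will repeat the pulldown on the vehicle flow-through and report apparent Kd = EC50 × (second intensity / first intensity). BRD4 Y97A and Y390A will test which pocket is involved.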